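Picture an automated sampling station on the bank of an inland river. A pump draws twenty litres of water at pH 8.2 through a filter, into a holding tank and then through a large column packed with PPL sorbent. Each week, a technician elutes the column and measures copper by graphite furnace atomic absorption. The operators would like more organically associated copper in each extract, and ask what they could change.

Have them dose the tank to pH 2 with high-purity HCl, keeping the load within about 1 mmol carbon per gram of sorbent. Their column obeys the same chemistry as a little cartridge: at river pH, most ligands are ionised and wash through, copper included. You may object that acid releases copper. It does, leaving about half as much per unit of carbon. But you catch around four times the carbon, and four times a half is two. That is a rough freshwater expectation, so they should verify it by splitting a batch.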